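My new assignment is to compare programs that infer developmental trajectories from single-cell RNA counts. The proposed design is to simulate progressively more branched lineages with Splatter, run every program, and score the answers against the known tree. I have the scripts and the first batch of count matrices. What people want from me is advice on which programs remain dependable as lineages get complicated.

What else changes when I add branches? Splatter makes each path by changing expression from the previous waypoint, without regard to where earlier paths went. I should expect more accidental near-contacts in larger trees. A program that follows those shortcuts could collapse here yet do well on an equally large tree that spreads out properly.

So the data get examined before the programs. I'll colour embeddings by the known branches, then count what proportion of neighbour links connect branches lacking a shared branchpoint. I want that number before and after reduction, with several dimension settings, in case I am squashing the tree myself.

Plotting it against branch count should show where shortcuts become common. There is no validated threshold, so I'll also see how accuracy varies with it among trees of equal size. Only sizes with few shortcuts go into my headline comparison, and the others get their own panel.

Finally, I need a generator built on different principles, given the same checks and a constant number of cells per branch. I'll trust an advantage once it survives on clean trees from both.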